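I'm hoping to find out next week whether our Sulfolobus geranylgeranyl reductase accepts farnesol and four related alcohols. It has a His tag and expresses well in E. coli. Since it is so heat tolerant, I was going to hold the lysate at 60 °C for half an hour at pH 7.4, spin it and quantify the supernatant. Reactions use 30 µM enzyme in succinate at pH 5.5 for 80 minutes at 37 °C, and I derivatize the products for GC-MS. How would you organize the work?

Your product peaks will come from whatever enzyme remains soluble and active at pH 5.5, whereas your protein measurement will describe a neutral stock. This reductase can survive heating and then largely precipitate on acidification, so an accepted alcohol could give no peak. The evidence is limited and the mechanism unknown, but I would drop the heat step.

Bind clarified, unheated lysate to a little cobalt or nickel resin and wash with neutral buffer. Elute in a small volume of 10 mM phosphate, 50 mM NaCl and 25 mM EDTA at pH 7.4. Eluting at pH 5.5 reduces recovery, and imidazole could disturb your derivatization. Keep the stock neutral until you mix it into reactions containing 100 mM succinate, then verify that the pH really is 5.5.

Before screening, keep one aliquot at 30 µM, pH 5.5 and 37 °C for 80 minutes. Spin it and examine both fractions by SDS-PAGE. If the reductase stays in the supernatant and converts a known substrate, proceed with your five alcohols.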